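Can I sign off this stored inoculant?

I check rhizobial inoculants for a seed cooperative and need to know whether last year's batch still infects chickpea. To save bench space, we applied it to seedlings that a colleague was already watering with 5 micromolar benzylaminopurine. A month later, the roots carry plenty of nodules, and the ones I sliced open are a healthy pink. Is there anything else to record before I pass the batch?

Best answer: Hold the batch, because a dead inoculant could give you those roots. Benzylaminopurine is a cytokinin, and chickpea can respond by making pseudonodules that contain no rhizobia yet turn pink inside by three to four weeks. They can even have vascular bundles around the edge, as true nodules do.

Take a random sample from each plant, regardless of colour. Embed the structures in 3% agarose, cut 100 micrometre central sections on a vibratome, and stain with 0.05% toluidine blue at pH 4.4. Infection shows as large central cells filled with dark purple material. Pseudonodules show only smaller cells with clear interiors across several sections. Disregard stained walls, and list decayed specimens as unscorable.

Set your staining time using inoculated plants given only solvent and uninoculated plants given the hormone. The evidence for pink pseudonodules is limited, and the latter plants will show whether your cultivar makes them. Include uninoculated solvent controls to reveal stray rhizobia.

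For routine batch checks, leave the hormone out. Colour scoring remains reasonable in untreated plants.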